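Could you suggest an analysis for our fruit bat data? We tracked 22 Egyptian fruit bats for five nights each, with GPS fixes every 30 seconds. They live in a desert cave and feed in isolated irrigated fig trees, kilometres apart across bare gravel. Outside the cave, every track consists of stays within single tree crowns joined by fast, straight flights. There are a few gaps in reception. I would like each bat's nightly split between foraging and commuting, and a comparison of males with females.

The standard choice is a pooled hidden Markov model with two states, and its weakness is that it allows only one scale of search. Where animals also roam loosely around patches, some of that searching gets counted as commuting, by different amounts in different animals. One must then compare a model with focused search, broad search and transit before trusting the budgets.

Your bats are either within one crown or flying straight to another. The intermediate movement that causes the trouble is absent, so go ahead with two states.

1. Put the fixes on a regular 30-second schedule, treating each night as a separate track. Mark cave time and reception gaps as known categories, so that interpolated lines cannot pass for flights.

2. Calculate step lengths and turning angles for the remaining intervals.

3. Fit one model to all 22 bats, so that the states mean the same thing for everyone. Use gamma distributions for steps and wrapped Cauchy distributions centred on zero for turns.

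4. Run about 25 sets of plausible random starting values, and take the converged fit with the highest likelihood.

5. Label the state with short, undirected steps as search and the one with long, aligned steps as commuting. Assign intervals with the Viterbi algorithm.

6. Plot the fitted distributions and decoded tracks, as you would for any fit. Search should sit on the trees, with commuting along the lines between them.

7. For each bat and night, divide search intervals by search plus commuting intervals. Report the time lost to gaps alongside.

8. Compare the sexes using these nightly proportions in a mixed model with a random intercept for each bat. Successive fixes are not independent replicates.

Call the time in trees putative foraging. A bat resting in a fig tree looks much like one eating there, and you would need accelerometers or video to tell them apart.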